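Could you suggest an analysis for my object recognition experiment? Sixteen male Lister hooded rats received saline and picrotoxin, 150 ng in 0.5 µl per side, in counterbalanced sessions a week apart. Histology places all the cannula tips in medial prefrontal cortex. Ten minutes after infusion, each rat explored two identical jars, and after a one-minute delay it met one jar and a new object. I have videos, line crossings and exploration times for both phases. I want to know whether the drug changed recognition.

Most people would start with a paired comparison of discrimination indices, and that is right here. Calculate (novel − familiar)/(novel + familiar) for each session, apply your predefined exclusions, and report the mean drug-minus-saline difference with its confidence interval. Test the treatment-by-object interaction on raw times, and compare sample exploration and line crossings as usual.

That reading becomes unsafe when picrotoxin goes into the ventral hippocampus. There, a supposedly subconvulsive 150 ng, or even 100 ng, can cause wet dog shakes in most unstressed rats and reduce sampling, either of which could exaggerate a memory deficit. Your tips are in medial prefrontal cortex, where this dose is not expected to produce those signs. You therefore need no new dose pilot or seizure analysis. Findings differ between laboratories, so confirm that your session notes record ordinary behaviour.

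Then interpret the comparison as the effect of prefrontal disinhibition on recognition. Keep the conclusion to that region, since even a one-minute task may need the dorsal hippocampus.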